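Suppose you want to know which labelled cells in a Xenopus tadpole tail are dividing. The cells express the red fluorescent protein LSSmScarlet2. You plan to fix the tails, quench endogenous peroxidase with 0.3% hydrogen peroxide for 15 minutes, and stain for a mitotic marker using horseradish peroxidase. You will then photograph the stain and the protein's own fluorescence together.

**Which step threatens the count?** The quench does. That treatment abolishes the fluorescence of purified LSSmScarlet2 in solution. Its effect in fixed tails is unsettled, but a similar loss would hide labelled cells.

**How do you find out?** Image two spare fixed tails, quench one, and leave the other in buffer equally long. Wash, then reimage at identical settings. Compare cell counts and background-subtracted after/before intensity ratios.

**What follows if the quenched tail loses more?** First try a far-red fluorescent secondary antibody, without peroxide. If quenching is indispensable, photograph the reporter beforehand.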